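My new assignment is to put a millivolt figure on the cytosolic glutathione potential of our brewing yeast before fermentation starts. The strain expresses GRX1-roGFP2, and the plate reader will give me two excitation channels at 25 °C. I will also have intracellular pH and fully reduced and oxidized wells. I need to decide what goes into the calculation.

The usual −280 mV belongs to free roGFP2. The purified fusion titrates roughly 10 mV more negative, so borrowing it might make my yeast look that much too oxidizing. Whether this is a titration artifact or also applies inside cells is unresolved.

I'll titrate our construct beside free roGFP2 in degassed DTT redox buffers at pH 7.0 for 2–3 hours, fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)], where OxD is the oxidized fraction. I'll use and report that midpoint with the pH correction. Failing that, I'll take −290 mV with about 10 mV of added uncertainty.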